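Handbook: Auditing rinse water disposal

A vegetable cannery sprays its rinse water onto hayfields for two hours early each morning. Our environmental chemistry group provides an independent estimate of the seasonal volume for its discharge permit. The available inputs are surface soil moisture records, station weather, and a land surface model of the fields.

1. Obtain the spray timetable and use it when fitting volumes to moisture. Spreading identical water around the clock can make modeled soil persistently drier, so the fit demands more.
2. Take small discrepancies seriously. Even 0.01 cm³/cm³ can change the volume by a fifth or more, and ignoring morning delivery can overstate discharge by roughly half.
3. Confirm this locally, because labs disagree about the effect. Fit synthetic readings from a known sprayed volume with timed and continuous inputs.
4. Score the recovered volumes, since high correlation can conceal inflation.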